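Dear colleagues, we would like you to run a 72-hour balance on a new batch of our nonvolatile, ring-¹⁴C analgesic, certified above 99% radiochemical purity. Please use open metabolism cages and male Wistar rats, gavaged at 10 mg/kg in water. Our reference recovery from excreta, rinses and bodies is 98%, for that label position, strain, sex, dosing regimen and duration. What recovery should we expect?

A new batch raises the question of labelled impurities, which your certificate answers.

You are also predicting from an existing benchmark, and benchmarks mislead when they come from a different class of case. Pesticide losses on copper powder, for example, greatly overstate those on coarse granules. In our work, the risky leap is from rats to mice, or from mouth to skin. A ring label that rats barely exhale can leave dermally dosed mice as CO₂, taking perhaps a quarter of the absorbed amount, and oral mouse figures won't cap it.

Such an error requires some relevant difference between the reference animals and the new ones. Yours match in species, route, dose and duration, and the labelled carbon is the same, so the benchmark applies directly.

Expect recovery near 98%, within ordinary experimental scatter. We will use open cages without air traps, collect for the full 72 hours, and apply our usual 90–110% acceptance range.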